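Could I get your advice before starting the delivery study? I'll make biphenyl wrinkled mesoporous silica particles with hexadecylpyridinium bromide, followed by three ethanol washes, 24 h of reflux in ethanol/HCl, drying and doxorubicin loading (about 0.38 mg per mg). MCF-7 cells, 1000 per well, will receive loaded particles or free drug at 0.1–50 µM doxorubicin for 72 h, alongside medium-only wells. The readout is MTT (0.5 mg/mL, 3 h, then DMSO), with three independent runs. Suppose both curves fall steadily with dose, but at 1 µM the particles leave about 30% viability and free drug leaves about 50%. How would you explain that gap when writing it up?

I'll start with how much material the cells actually see. Doxorubicin at 1 µM is about 0.55 µg/mL, so your loading implies roughly 1.5 µg/mL of particles.

Could leftover hexadecylpyridinium supply the extra killing? It is toxic at around low micromolar concentrations, and reaching 1 µM would take about 0.4 µg/mL, a quarter of the particle mass. That resembles unextracted material. After three washes and 24 h in refluxing acidic ethanol, I would expect roughly a percent or less, giving at most about 0.04 µM. That is unlikely to explain the gap, although it could contribute at the top dose, where there is fifty times more carrier.

Could the assay create the difference? Mesoporous silica can alter how cells handle formazan, but this is mainly a concern at tens of µg/mL, and I would need a 40% loss of signal at just 1.5 µg/mL. Meanwhile, 1000 cells doubling two or three times give roughly 4000–8000 per well, so the controls should neither exhaust their medium nor saturate the MTT reading.

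That leaves delivery. A 100 µL well holds about 100 pmol of drug, while the cells occupy only a few nanolitres, so the fraction reaching and staying in them matters greatly. Particles can settle, undergo endocytosis and release drug inside cells, and 72 h allows ample time for this.

I would write that particle-loaded doxorubicin reduced MTT viability more than free drug at the same nominal dose, about 30% versus 50% at 1 µM, most likely through greater cellular delivery or retention. Give the fitted IC50 values from the full curves, and present endocytosis with sustained release as the proposed mechanism, since uptake was not measured. Mass-matched empty particles would document the carrier's contribution, and I expect it to be negligible at this dose.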